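Antithrombin can stop binding to cells that still carry most of their 3-O-sulfate, a modification of surface sugar chains. This protein recognises only some of the structures bearing that sulfate. When an enzyme knockout removes those, the others go unreported.

On protein blots, a common antibody barely detects one oxidised form of the enzyme PTEN, probably because its binding site is hidden. Oxidation is therefore underestimated. In both cases, a reagent that sees part of a family is asked to measure all of it.

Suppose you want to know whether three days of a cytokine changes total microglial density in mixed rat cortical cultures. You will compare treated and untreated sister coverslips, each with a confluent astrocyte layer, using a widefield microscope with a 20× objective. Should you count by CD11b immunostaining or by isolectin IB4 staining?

This total also spans several forms, whose proportions may shift with treatment. Uneven detection would turn that shift into an apparent change in quantity.

| Probe | Seen well | Overlooked |
|---|---|---|
| Antithrombin | Certain sulfated structures | The remaining ones |
| PTEN antibody | Unoxidised enzyme | One oxidised form |
| IB4 | Round, activated microglia | Ramified microglia |

The last row comes from qualitative staining, and the missed fraction is unknown. Unlike the parallels, here the untreated sample is likely to suffer most, so activation could be misread as proliferation.

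Choose CD11b, because it labels both shapes, whereas IB4 can leave ramified cells barely distinguishable from the astrocyte layer.

- Start OX42, the CD11b antibody, at 1:50 overnight at 4°C, and titrate on untreated cultures until fine processes show.
- Count nuclei within positive cell bodies in at least ten random fields, never chosen by lectin signal.
- Use IB4 only to score round, bright cells, reported as a fraction of the CD11b total.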